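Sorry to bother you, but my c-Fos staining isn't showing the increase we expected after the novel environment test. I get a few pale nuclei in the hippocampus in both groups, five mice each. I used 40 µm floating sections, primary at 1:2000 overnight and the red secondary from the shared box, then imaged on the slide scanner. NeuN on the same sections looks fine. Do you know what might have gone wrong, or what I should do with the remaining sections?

My best guess is weak detection, because a novel environment should give clearly bright nuclei, and even home cage mice usually have a few in the dentate gyrus. Good NeuN suggests the tissue is fine, but doesn't test your c-Fos antibodies.

Before using more sections, check when the mice were perfused. The protein peaks around 60 to 120 minutes after exposure, so if it was under 30 minutes or many hours, restaining is unlikely to recover the difference. Also check that the shared secondary matches your c-Fos primary's host species, and that the scanner's filter suits its dye. Then put an existing slide on a confocal. If the nuclei are bright there, you probably just need to rescan with a longer exposure and several focal planes.

If they're still pale, suspect a tired secondary or too little primary. Run a small trial on spare sections from an exposed mouse, comparing primary at 1:500 and 1:2000, each with the shared secondary and a trusted one at 1:500 for two hours. Give the primary 48 to 72 hours at 4°C with rocking, in 0.3% Triton and 3 to 5% normal serum. Include a no-primary section and, ideally, a known c-Fos positive section from a colleague. Keep the rest in cryoprotectant at minus 20°C meanwhile.

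If even the positive control stays pale, replace the primary, ideally with a well validated rabbit monoclonal. If staining is specific but faint, amplify with tyramide or use biotin-based DAB. If the control is bright and your sections aren't, look again at timing and whether postfixation ran much beyond 24 hours. For overfixed tissue, try citrate at pH 6 for 30 minutes at 80°C.

Once it works, stain all ten mice together and count blind with identical settings. Retrosplenial cortex, usually on the same sections as dorsal hippocampus, is a handy internal check because it also responds to exploration.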